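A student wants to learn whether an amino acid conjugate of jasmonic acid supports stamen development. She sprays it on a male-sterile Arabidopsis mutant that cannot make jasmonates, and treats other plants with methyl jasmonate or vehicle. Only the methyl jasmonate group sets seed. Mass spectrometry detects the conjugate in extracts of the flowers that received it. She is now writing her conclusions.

**Has she shown that the conjugate is inactive?**

No. Even jasmonoyl-isoleucine (JA-Ile), the active hormone, essentially fails when sprayed, and free jasmonic acid performs poorly. Methyl jasmonate's reliable effect shows only that the plants can recover.

**Do her extracts establish delivery?**

They do not. A whole flower can contain a compound or its metabolites without enough reaching the anthers at the responsive stage.

**What should she do next?**

She should find an application method by which JA-Ile reproducibly restores fertility, then give both conjugates identically. Until then, her result is inconclusive.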